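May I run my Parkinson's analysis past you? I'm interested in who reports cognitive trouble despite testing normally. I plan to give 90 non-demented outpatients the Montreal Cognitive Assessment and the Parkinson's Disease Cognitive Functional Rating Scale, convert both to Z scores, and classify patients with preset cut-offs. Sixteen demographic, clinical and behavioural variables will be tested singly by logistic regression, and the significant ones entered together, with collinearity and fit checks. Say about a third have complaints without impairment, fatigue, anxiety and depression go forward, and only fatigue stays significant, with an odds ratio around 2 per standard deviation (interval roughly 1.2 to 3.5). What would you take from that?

The MoCA was developed to screen for mild cognitive impairment in memory-clinic populations, and treating it as the objective standard assumes that relevant deficits show up in a brief test. It includes executive and attention items and performs reasonably in Parkinson's disease, so it suits this question. Some fatigued patients may have real lapses of sustained attention that it misses. That would undermine calling their complaints mistaken, but they still report trouble despite screening normally.

Fatigue, anxiety and depression also overlap, and with about 30 cases, chance can influence which stays significant. Three predictors is a tolerable load, and the interval does not suggest severe instability. Screening sixteen variables probably inflates the estimate somewhat, while the loss of significance for mood does not show that it is irrelevant or weaker than fatigue.

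The reasonable conclusion is that more fatigued patients are more likely to report cognitive difficulty despite a normal MoCA, with roughly doubled odds per standard deviation after adjustment for anxiety and depression. This is a credible exploratory association of uncertain size. It supports asking such patients about fatigue, without establishing that fatigue causes their complaints.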